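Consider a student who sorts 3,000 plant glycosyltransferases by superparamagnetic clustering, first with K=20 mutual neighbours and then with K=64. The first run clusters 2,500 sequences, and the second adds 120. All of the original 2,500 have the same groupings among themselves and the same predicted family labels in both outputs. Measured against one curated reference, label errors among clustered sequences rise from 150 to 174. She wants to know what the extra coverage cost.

The natural reading is that the added sequences brought the added errors, and here it is correct.

That reading can fail when a larger K changes earlier assignments. Established clusters acquire new edges too, and their members can then account for most of a rise in errors, even when the newcomers are mostly well placed. The general accounting is:

Error change = change among shared + errors among gained − former errors among lost.

In this example, however, all 2,500 original sequences kept their groupings and labels, and the reference stayed the same. Their error count cannot have changed. None dropped out, so the last term is also zero. The newcomers therefore carry 174 − 150 = 24 label errors.

The student can report that she gained four percentage points of coverage at a cost of 24 errors, all among the 120 additions. She has no damage to repair, and so no reason to rebuild the clustering in stages. She should review the additions in the ordinary way and keep the K=64 result if their accuracy suits her purpose.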